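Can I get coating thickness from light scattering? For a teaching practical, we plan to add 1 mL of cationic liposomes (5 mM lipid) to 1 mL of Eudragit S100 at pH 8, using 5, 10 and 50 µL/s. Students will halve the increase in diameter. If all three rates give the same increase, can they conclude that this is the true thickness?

Your three conditions all let material trickle in while earlier material is changing charge. Opposite charges then coexist and can pair up, and conditions that share an error can agree very well.

Here the first vesicles turn negative with S100 and probably bind the positive ones that follow. Light scattering counts each cluster as one large particle, so students would overestimate the thickness.

Matching results at slow rates can simply mean similar aggregation at all of them. Add replicate batches at 250 µL/s, which takes four seconds, and by one swift injection, into 2.5 mg/mL S100 stirred at 1000 rpm. If size and polydispersity fall, the earlier increase wasn't all coating. If aggregation lingers, try both less and more polymer, since a shortage causes clumps but extra isn't always better. Before anyone converts diameter to thickness, examine the best batch by electron microscopy, because clusters can survive even at low polydispersity.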